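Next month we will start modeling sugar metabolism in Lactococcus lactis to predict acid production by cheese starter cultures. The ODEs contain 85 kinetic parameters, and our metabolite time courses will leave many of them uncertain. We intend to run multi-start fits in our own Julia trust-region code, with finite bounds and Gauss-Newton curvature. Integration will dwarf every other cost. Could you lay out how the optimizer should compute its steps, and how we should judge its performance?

Build the step around a two-dimensional subproblem. With integration so costly, you might reach for an exact solution over all 85 dimensions, but in the fides optimizer that usually lowers the yield of successful starts per gradient evaluation on comparable Gauss-Newton fits. The ranking varies between labs and may not transfer to your code, so treat this as your starting design and verify it as described below.

At each iteration, call the gradient g, the curvature matrix B and the radius Δ. For every parameter, measure the distance to the bound lying in the direction of −g, and store these distances as v. Rescale with D = diag(√v), giving ĝ = Dg and H = DBD + diag(|g|).

Next, use the pseudoinverse to obtain the Newton direction −H⁺ĝ. Should H ever be indefinite, replace this with the eigenvector belonging to its most negative eigenvalue. Turn this vector and ĝ into an orthonormal pair, the columns of Q. Find the q with ‖q‖ ≤ Δ that minimizes ĝᵀQq + ½qᵀQᵀHQq. Your proposed step is DQq.

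When a step meets a bound, reflect it, and keep reflecting if it meets others. Stopping at one reflection can forfeit around 40% of the efficiency. Choose biochemically credible limits, since cramped ones may shut out the optimum and very loose ones tend to waste effort.

Begin each run on Gauss-Newton while updating a BFGS matrix in the background. After 50 iterations in a row without a radius change, move to BFGS for good. In fides this improves efficiency by roughly half on average, but your model could benefit less or run at little over half the efficiency.

Finally, implement an exact solver for reference, and send both versions through the same 100 or so starts with the same Hessian scheme and other settings. A start succeeds if it finishes within two negative log-likelihood units of the best value either version finds. Enlarge the set if just a handful succeed, then compare successes in total and per gradient evaluation. Put the two-dimensional version into production unless the reference clearly outperforms it.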